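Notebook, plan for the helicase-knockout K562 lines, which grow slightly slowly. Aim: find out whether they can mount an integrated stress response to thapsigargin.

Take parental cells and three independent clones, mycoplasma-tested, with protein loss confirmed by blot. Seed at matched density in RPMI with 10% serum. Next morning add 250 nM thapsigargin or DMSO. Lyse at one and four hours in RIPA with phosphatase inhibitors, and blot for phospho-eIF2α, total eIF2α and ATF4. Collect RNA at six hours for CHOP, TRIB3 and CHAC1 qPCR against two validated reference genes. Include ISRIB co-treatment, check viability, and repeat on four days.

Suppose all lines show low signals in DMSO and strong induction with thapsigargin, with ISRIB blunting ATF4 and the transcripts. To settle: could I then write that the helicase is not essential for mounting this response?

Thapsigargin drains calcium from the endoplasmic reticulum, PERK phosphorylates eIF2α, ATF4 is translated, and its target transcripts accumulate. We want to know whether anything along that chain could give a convincing positive result in cells that really need the helicase.

At the start, residual helicase could be doing the work. A blot can miss a trace of protein or a truncated product, but three independent clones with confirmed loss make that an unlikely explanation for uniformly strong induction. The clones might have adapted through a related helicase, yet they would still be responding without this one, which is all the sentence claims. Slow growth could signal existing stress, but the low DMSO signals argue against that being mistaken for induction.

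At lysis, we could lose the phosphate from eIF2α or leave nuclear ATF4 in the pellet. Phosphatase inhibitors and RIPA address those losses, and either would weaken the signal we are supposing to be strong. Feedback through GADD34 could reduce phosphorylation by four hours, but the one-hour sample covers the early rise, while four and six hours suit ATF4 and its targets.

At the RNA step, CHOP could also rise through ATF6, another arm of the response to this drug. However, we have TRIB3 and CHAC1 alongside it, and blunting by ISRIB ties both ATF4 and the transcripts to the effect of phosphorylated eIF2α on eIF2B. We would not expect ISRIB to lower the phosphorylation itself. Validated reference genes and the viability check make a shifting denominator or dying cells unlikely explanations. The helicase could still affect the response's size, recovery or activation by other stresses, but the proposed statement does not exclude those possibilities.

Go ahead as planned. With those results, you could write that the helicase is not essential for mounting the integrated stress response to thapsigargin in K562 cells under these conditions. I am confident that the risk of this reading misleading anyone is low.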